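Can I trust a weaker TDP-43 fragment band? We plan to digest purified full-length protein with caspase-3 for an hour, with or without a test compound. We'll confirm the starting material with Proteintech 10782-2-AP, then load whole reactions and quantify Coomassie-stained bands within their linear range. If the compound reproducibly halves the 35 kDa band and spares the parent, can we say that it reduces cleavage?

Best answer: Measuring a parent and its product together does raise a question, because a selective probe can see one and overlook the other. In cell lysates, your antibody can show full-length TDP-43 while missing the scarce fragment, for unknown reasons. Reports conflict, so people doing those blots should start with Abcam ab57105 and check that their controls show the fragment.

That problem requires the measurement to depend on antibody recognition. Yours comes from a general protein stain, and the antibody only identifies the starting material. You are also comparing the same fragment between lanes.

So yes, less product with more surviving parent supports reduced cleavage in this reaction. Subtract background, express both bands relative to the vehicle reaction, and report it as planned.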